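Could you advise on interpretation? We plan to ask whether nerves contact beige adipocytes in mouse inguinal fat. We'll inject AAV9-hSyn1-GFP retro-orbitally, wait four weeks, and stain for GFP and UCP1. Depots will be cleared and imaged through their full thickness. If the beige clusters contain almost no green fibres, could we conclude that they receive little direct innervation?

Most people would worry about sections missing thin fibres, but your full-thickness imaging takes care of that.

My concern is that you're treating exposure to a tool as proof that it worked everywhere. Whatever fails to respond drops out of the record, so its contribution looks too small. In zebrafish given a few heat shocks to unlock DNA barcode editing, the whole embryo gets warm, yet most barcodes remain unedited, probably because each pulse switches few cells.

Likewise, your virus circulates through the whole mouse, but only axons expressing it will be counted. A richly innervated cluster could look bare, and you might wrongly turn to a hormonal explanation.

In this depot, systemic AAV9-hSyn1 can leave tyrosine hydroxylase (TH)-positive and CGRP-positive axons unlabelled, even though most local nerves contain synapsin. Your GFP antibody won't rescue them. The cause is unknown and not every lab sees it, so check by staining a pilot for TH and CGRP and scoring the green fraction of each within the clusters.

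For the main experiment, start with AAV9-EF1α at 1e12 vector genomes, keeping the four-week wait. It labels both classes with less adipocyte background than CAG. Confirm its coverage with the same counterstains, and measure axon segments clear of fluorescent cells.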